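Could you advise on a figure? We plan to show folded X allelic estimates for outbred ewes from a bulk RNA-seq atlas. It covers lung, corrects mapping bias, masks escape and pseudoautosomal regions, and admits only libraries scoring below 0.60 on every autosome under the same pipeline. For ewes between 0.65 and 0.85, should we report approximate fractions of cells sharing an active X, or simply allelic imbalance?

Most people would first ask about reads favouring the reference allele, but the atlas already corrects for that.

A subtler issue arises whenever a score can be raised by something other than its target, because cases with that extra contribution stand out falsely. Some public sheep libraries have unequal allele counts across the genome, which can masquerade as skewed X-inactivation.

Such a library has to be imbalanced on its autosomes, though, and your atlas admits none that reach 0.60. That covers the two nearest the X in size, processed identically, which is the condition for the usual interpretation. Your range is also one where these estimates work well. Report the approximate fraction of sampled cells sharing an active X, with parental origin unspecified.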